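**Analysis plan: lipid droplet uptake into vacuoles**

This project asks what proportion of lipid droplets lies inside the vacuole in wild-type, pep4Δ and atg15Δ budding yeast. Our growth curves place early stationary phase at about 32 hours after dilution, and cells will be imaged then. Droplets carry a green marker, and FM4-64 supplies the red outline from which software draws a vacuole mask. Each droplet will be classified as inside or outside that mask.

Allow about 3 hours of chase at 30 °C for wild type, and determine each mutant's chase before classifying any droplets. The half hour used for growing cells is too short at this culture age. Both mutants deliver dye more slowly still, often retaining surface and punctate signal at 3 hours. Masks drawn from that signal would misplace droplets and could create a false genotype effect.

**Pilot.** We will pulse with 2 µM dye for 5 minutes, using each culture's cell-free spent medium for the pulse, washes and chase. At 3, 4 and 5 hours, we will score clear rims and residual surface or punctate signal. Each strain will receive the shortest chase whose rims reliably match transmitted light. This check matters because the timing evidence is qualitative, and extra hours may not suffice.

**Schedule.** Pulses will be staggered so that every chase ends at hour 32. Wild type will also be run at the longest selected chase.

**Fallback.** Where labelling remains incomplete, we will draw masks from transmitted light and report the fraction of cells affected.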